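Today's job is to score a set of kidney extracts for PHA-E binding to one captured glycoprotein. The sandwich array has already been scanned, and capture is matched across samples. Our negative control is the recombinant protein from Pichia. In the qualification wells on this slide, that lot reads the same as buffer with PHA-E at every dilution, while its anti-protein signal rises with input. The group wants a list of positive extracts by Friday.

A hasty verdict would throw out this control because it came from yeast, and I would waste a usable slide.

The worry has a real basis. A yeast glycoprotein showing only high-mannose N-glycans can bind the nominally galactose-specific lectins ECL, GSL-1 and EEL. With the first two, it can outshine a form that really carries galactose. Lacking the textbook ligand therefore does not make a protein negative, and a bright control lifts the cutoff over true positives. Other labs report mixed results, so this may not hold everywhere and needs checking for each lectin and preparation.

Here that check is already on the slide. My probe is PHA-E, and this lot stays at buffer level even as more of it is captured. It is negative by measurement, which is what qualifies a control.

I will calculate the mean plus three standard deviations of the replicate Pichia wells and list the extracts that exceed it within the rising part of their dilution curves. If we add ECL later, I will test the control afresh.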